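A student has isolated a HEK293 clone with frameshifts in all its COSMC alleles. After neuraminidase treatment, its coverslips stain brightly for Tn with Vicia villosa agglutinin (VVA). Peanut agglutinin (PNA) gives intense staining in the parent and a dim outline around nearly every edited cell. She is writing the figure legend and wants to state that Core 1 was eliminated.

The telling detail is that the dim outline appears on nearly every cell.

**1. What could produce that pattern?**

Unedited contaminants would appear as scattered bright cells. Uniform dimness suggests either cross-reactivity or continued synthesis. Synthesis is plausible despite the frameshifts, because COSMC2, long taken for a pseudogene, seems to stand in poorly for COSMC as the chaperone of the Core 1 synthase, C1GALT1. Abundant Tn can coexist with a little Core 1, so VVA settles nothing here.

**2. How can she distinguish the possibilities?**

She should image an identically treated C1GALT1 knockout at the same long exposure. Staining above that baseline is probably Core 1. Sugar competition is insufficient, since it also blocks binding to other carbohydrates. She can then delete COSMC2 in her clone with gene-specific guides. If the outline falls to baseline, COSMC2 is implicated.

**3. What should the legend say today?**

It should say, "Core 1 staining was strongly reduced, and the remainder may reflect COSMC2-supported synthesis." The caution matters because only lectin data support this mechanism, and measuring the glycan itself requires mass spectrometry.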